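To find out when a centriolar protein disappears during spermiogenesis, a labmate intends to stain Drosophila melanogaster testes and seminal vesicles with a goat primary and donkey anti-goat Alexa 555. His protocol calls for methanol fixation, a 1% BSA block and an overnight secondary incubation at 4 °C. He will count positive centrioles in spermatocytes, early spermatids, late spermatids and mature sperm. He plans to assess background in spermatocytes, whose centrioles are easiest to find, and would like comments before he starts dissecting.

Use a chicken IgY or alpaca VHH secondary against the goat primary, and assess the background of the final stage in mature sperm themselves. Donkey anti-goat IgG can label the centriolar region of mature sperm on its own while leaving spermatocyte and early spermatid centrioles dark. Indeed, most goat and donkey IgG conjugates mark that region. His control could therefore look perfect while a protein that has been lost appears to persist, or to vanish and return.

He should run the series this way.

1. Divide the material among four treatments: the full stain, the new secondary alone, no antibody, and matched nonimmune goat IgG followed by the secondary.
2. Make sure every treatment includes mature sperm, then process and image all four identically.
3. Compare each stage with controls of that same stage. At the mature nuclear base, a spot with secondary alone and none without antibody means the secondary is responsible.
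4. Use the nonimmune slide to assess the primary, since omitting a primary cannot test its specificity.
5. Count positive centrioles only after making those comparisons.

The donkey reagent remains reasonable, with the usual controls, for work confined to spermatocytes and early spermatids.

Is the switch certain to give him the right timing? He can rely on IgY and VHH to avoid this background, as far as the few conjugates characterized without a primary go. Their ability to detect a primary here is less certain, so a dark centriole may still hold some protein. It also isn't established whether the artifact reaches late spermatids, which is why that stage gets its own comparison.

He should go ahead with the replacement secondary and report the last stage at which the protein is detectable above that stage's controls.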